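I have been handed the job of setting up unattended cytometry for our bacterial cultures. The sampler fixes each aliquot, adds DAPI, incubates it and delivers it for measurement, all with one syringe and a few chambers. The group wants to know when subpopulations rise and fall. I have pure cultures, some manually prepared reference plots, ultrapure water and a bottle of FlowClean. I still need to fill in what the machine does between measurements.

Most people would load the FlowClean undiluted, since it comes ready to use. But that would clear cells hardly better than water, and it could change my results. With two water rinses, both neat and 10% cleaner can alter DAPI fingerprints. The likely reason is that traces of its protease and detergent act on the next sample during incubation. I would then be reporting a community shift caused by my own wash.

So the decision that matters most is to dilute it to 1%.

1. I will mix 10 mL FlowClean with 990 mL ultrapure water.
2. After every measurement, I will send this through everything the sample touches: ports, syringe, chambers, tubing and the cytometer connection.
3. I will follow it with two ultrapure water rinses along that route.
4. For each species, I will run about ten pairs of working-density culture and water blank, putting both through the whole staining sequence.
5. I will calculate percent carryover as 100 × blank cell concentration / preceding culture cell concentration. I should expect about 1–4%, with some species benefiting little from the cleaner. Aiming for 0.1% would be unrealistic.
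6. I will compare DAPI versus forward-scatter plots against manual preparation and water-only washing, because a good blank cannot show that cells are unharmed.
7. I will keep the weakest solution that gives nearly minimal carryover and patterns within replicate variation.

For stability checks I need pre-fixed cells, as live ones drift in buffer. Even fixed clumps can separate with long stirring, raising counts and lowering scatter. I will also start three to four hours early to let counts settle.

The support for 1% is narrow, and I don't know whether weaker cleaner or extra rinses would do better. A new stain, cleaner or sticky sample means repeating my checks. Routine cytometer maintenance continues as usual.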